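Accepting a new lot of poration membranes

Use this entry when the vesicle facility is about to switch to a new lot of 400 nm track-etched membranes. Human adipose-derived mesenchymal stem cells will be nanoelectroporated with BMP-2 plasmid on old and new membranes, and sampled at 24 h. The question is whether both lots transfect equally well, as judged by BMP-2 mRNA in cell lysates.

1. Porate matched cultures on both lots in one session, so that only the membrane differs.
2. Incubate for the usual 24 h. Waiting this long lowers loading when vesicles are the product, because their mRNA falls quickly after about 8 h. This test reads the cells themselves, where the transcript stays high beyond a day.
3. Lyse the cells and run the standard RT-qPCR, normalizing to a reference gene to correct for input.
4. Accept the new lot when its expression matches the old within the facility's usual tolerance.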